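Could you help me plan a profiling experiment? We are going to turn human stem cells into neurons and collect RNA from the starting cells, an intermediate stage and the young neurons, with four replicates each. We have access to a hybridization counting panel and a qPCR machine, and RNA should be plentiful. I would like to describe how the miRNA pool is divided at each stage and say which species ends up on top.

Plan qPCR alongside the panel, choosing targets from the biology. A panel can miss a major neuronal miRNA, and confirming your highest counts would never expose that. This is known for miR-124 on the nCounter human miRNA v1 kit, in one iPS line early in Neurogenin induction, and the cause is unknown. Its qPCR-estimated share is around four-fifths, at which level omitting it inflates the others about fivefold and puts the wrong species first. That is good reason to check your system, and here is a workable approach.

1. Write down the miRNAs you expect at each stage, including miR-124, and set aside RNA from every sample.

2. Check that list against the probe list and raw counts. Anything absent or near background becomes a qPCR target.

3. Pick at least two anchors, which are miRNAs well above background on both platforms. Good candidates are miR-302a and miR-96. Assay targets and anchors in the reserved RNA, with controls lacking reverse transcriptase. Treat a target found only by qPCR as present.

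4. Normalize the counts to the panel's positive controls. Confirm that detected miRNAs show matching fold changes by ΔΔCq, using a reference such as 5S rRNA. Agreement supports your trends but not your shares, since constant bias cancels in a fold change.

5. For every sample and anchor, calculate target counts = anchor counts × 2^(anchor Cq − target Cq). This step assumes near-doubling per cycle and comparable responses across assays and anchor probes, so the result could be high or low.

6. Since you want percentages and a winner, run targets and anchors against synthetic RNA standard curves. Substitute the calibrated target-to-anchor ratios for the exponential term.

7. Average the anchors' estimates, insert them, and recompute totals, shares and ranks. Report the range between anchors, and see whether the leader holds with each alone.

Keep the ordinary counts for everything the panel tracks well. Add any abundant missed miRNA to your table, and identify it as a qPCR-derived estimate in every figure.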